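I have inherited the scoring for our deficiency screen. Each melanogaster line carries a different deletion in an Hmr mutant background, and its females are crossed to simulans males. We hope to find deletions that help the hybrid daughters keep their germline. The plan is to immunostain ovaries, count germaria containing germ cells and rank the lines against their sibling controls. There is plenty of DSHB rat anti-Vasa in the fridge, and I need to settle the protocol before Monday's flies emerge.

I should rank these lines with a Vasa antibody that I have seen stain germaria of both parental species. The monoclonal in our fridge binds only the melanogaster protein, whereas hybrid germ cells appear to have only simulans Vasa until after stage 3. A deletion could refill the germaria and I would discard it as a failure. Worse, one that merely switched on melanogaster Vasa earlier would look like a hit.

So I will test a rabbit polyclonal on both parents first, then choose exposures on hybrid germaria, where the signal may be faint. Bright late chambers will tell me nothing about the tips.

The late onset is known from just one cross, and my genotypes may differ. I will therefore keep the monoclonal in a second channel and record what fraction of polyclonal-positive germaria it misses. Apparent blanks get checked with Traffic jam for somatic cells and alpha-spectrin for spectrosomes and fusomes.

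Each line's score will be occupied germaria over total scored, with the antibody and my rule for selecting ovaries written alongside.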